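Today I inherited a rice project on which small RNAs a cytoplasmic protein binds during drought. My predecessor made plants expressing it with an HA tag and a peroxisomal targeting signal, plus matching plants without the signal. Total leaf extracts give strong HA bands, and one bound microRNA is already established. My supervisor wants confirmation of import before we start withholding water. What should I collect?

I need RNA as well as protein from parallel peroxisome preparations. Those strong bands promise little, since an HA fusion can ferry cargo efficiently yet be nearly invisible in peroxisomes, even to antibodies against the protein itself. My criterion will be the established microRNA appearing there only in targeted plants, in independent harvests. Both total extracts must contain it, and marker yields must be similar. The fusion blot gets more peroxisomal protein than the marker blot, with amounts titrated and noted. The limited precedent is from Arabidopsis, so these controls must establish it in rice.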